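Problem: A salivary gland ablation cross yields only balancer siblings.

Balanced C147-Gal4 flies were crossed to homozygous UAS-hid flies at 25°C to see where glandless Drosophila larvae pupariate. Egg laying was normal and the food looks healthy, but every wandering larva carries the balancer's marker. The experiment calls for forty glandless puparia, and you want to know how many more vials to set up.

Likely cause: The driver probably expresses hid in a vital tissue as well. C147, AB1, T155 and 34B all fail to give surviving larvae in this cross, so additional vials are unlikely to help. These deaths do not show that the glands are essential.

Remedy: Replace the driver with a GawB-derived hsp70-Gal4, applying no heat shock. This construct expresses constitutively in the glands during every instar. Verify that pattern with UAS-nuclear-GFP, then cross to a line bearing both the reporter and UAS-hid. Raise the offspring at 25°C and avoid any exposure to 30°C or above, which can trigger Gal4 in other tissues. Provide newly made paste of about equal parts dry yeast and water, and moisten it as needed.

Verification: Look for live larvae with undetectable glands, while controls lacking hid have bright ones. Fluorescent nuclei at other sites point to unintended induction. No dependable survival figure exists, so determine the pupariating fraction of hatchlings in a small run. Divide forty by its lower confidence limit to get your minimum starting number.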